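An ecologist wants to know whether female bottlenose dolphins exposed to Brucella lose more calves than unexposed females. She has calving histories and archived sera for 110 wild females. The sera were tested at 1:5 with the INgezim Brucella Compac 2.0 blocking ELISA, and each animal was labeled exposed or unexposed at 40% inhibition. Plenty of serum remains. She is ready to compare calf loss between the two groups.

The comparison depends on the exposure labels, so consider how they arise. The kit's antibody binds antigen in the well and generates color. Serum that obstructs binding lowers the optical density (OD), giving:

Percent inhibition = 100 × (1 − sample OD / negative control OD).

Nothing in this formula identifies the obstruction. Brucella antibodies contribute, and concentrated dolphin serum probably adds nonspecific or cross-reactive blocking. At 1:5, expect roughly a fifth to a quarter of unexposed dolphins to cross the cut-off, and expect some still to do so at 1:10. Those females would swell the exposed group and tend to mask any real difference in calf loss.

Dilution weakens both kinds of blocking. We therefore need a dilution at which background falls below 40% while true antibody stays above it. Only animals of known status can reveal that window, which leads to these steps.

1. Collect sera from culture-confirmed dolphins, and from dozens of dolphins under human care with no wild contact, no compatible clinical history and earlier negative tests. The wild females cannot define specificity.
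2. Test both sets in duplicate at 1:5, 1:10, 1:20 and 1:40, and plot their inhibition values.
3. Discard dilutions at which any negative reads positive. From the remainder, select the one detecting the most infected animals.
4. Verify it on separate reference sera if available, and give confidence intervals for sensitivity and specificity.
5. Retest the archive at that dilution, reassign the labels, and then compare calf loss.

With this kit, the starting choice is 1:20, or 5 µL serum plus 95 µL diluent, with the cut-off unchanged. At 1:40, true positives begin to disappear. The choice remains provisional because it rests on few infected animals, and weak or early responses may be missed. The ecologist should check whether her conclusion survives some exposed females being labeled unexposed.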